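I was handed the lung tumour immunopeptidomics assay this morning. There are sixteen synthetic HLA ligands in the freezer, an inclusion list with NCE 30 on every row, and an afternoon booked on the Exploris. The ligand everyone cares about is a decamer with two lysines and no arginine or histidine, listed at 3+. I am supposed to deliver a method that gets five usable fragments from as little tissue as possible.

I should first ask where the protons sit. Leaving out the N-terminal amine, I count two basic sites for three charges. One proton is presumably free to help cut the backbone, so this ion should need little energy.

My instinct says 22, because surely five fragments take more energy than one. But that doesn't follow. Different molecules break at different bonds, so several long fragments can be abundant together in the mid-teens. I'll guess 15 or 16, even though the 2+ ion might want ten units more. Leftover precursor won't bother me.

That gap is no rule, so I'll spend the afternoon infusing standards with well-separated precursor masses. Each charge state gets NCE 4 to 42, two units apart, five scans each, shuffled. I'll drop precursor-related peaks and anything under three residues, average, and plot the absolute intensity of the fifth-ranked fragment. I want a maximum with a fall on each side. If it reaches 1.5 times the value at 30, with one-sided Welch's p below 0.05, the benefit is clear. Then I'll check charge states by LC-MS and record new references.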